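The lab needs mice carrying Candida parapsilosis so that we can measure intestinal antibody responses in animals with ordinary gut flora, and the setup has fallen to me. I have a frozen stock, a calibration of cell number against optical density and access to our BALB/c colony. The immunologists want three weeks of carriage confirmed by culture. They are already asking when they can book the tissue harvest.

I must run a plain-water pilot before promising a date. Antibiotics would probably give me higher counts, but the immunologists would lose their ordinary flora.

My nearest guide is Candida glabrata, which can remain for three weeks at roughly 10³ CFU/g of cecum after one 10⁸-cell gavage in chow-fed C57BL/6J mice. Even that depends on evidence from one facility. Mice elsewhere can lose similar doses in 2–6 days, and the cause is unknown. Having changed both yeast species and mouse strain, I can assume neither outcome.

I'll dose several cages once, keep saline controls apart, and sample stool on days 1, 3, 7, 10, 14, 17 and 21, finishing with the cecum. Undiluted homogenate goes onto chromogenic agar, since dilution could conceal sparse carriage. CFU/g is colonies divided by grams plated, so one colony from 5 mg sets my limit at 200 CFU/g.

Early positives could simply be transit. I want a plateau, most animals positive at the end and clean controls. If plates turn blank, I'll verify viability and sensitivity, then tell the team that our mice may simply clear this yeast.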